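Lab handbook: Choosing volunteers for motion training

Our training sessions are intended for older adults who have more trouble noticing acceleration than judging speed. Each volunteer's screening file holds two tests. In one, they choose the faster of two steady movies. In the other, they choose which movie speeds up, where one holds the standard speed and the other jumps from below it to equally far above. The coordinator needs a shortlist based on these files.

1. Express the acceleration threshold as (end speed − standard)/standard, because volunteers can pass by comparing how fast the movies finish.
2. Express the steady threshold as (test speed − standard)/standard at the same accuracy, so both scores measure differences between movies.
3. Never shortlist on the whole jump. It makes equally sensitive volunteers look about 1.4 to 2 times worse, and dividing by starting speed exaggerates that further.
4. Shortlist people whose first score reliably exceeds their second, since scoring cannot explain that gap.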